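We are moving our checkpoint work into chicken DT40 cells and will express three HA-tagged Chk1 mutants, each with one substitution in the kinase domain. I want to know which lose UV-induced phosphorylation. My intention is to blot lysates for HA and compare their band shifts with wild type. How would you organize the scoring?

Accept clear UV-induced shifts, but retest nonshifters. In fission yeast, a multicopy Chk1 mutant can be phosphorylated without visibly shifting, even while wild type shifts. Whether that extends to chicken cells is an open question.

Immunoprecipitate from about 10 mg of lysate containing phosphatase inhibitors, before and after UV, including wild-type and S345A controls. Probe for phospho-S345 and HA. Any reproducible induced band that S345A lacks is positive. If recovery is comparable and wild type responds strongly, list remaining blanks as "no detectable S345 phosphorylation."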